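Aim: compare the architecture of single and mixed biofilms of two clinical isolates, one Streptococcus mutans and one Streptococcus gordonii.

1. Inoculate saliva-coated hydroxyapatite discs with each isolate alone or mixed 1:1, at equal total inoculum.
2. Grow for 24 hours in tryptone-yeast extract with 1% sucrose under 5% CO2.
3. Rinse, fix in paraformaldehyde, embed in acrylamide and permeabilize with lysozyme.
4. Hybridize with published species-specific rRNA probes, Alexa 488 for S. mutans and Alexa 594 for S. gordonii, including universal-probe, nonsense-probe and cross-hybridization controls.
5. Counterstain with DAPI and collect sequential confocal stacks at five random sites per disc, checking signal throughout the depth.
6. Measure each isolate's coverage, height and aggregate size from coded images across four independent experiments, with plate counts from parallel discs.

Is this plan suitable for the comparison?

Since architecture is the outcome, I first want to know whether processing could reshape one biofilm more than another. Sucrose lets S. mutans build a sticky, insoluble glucan matrix, whereas S. gordonii may be held less firmly. Rinsing could therefore remove different amounts of loose growth, but attached biofilm is the sensible object of comparison. Paraformaldehyde fixes cells better than polysaccharide, which would make me worry about collapse, except that acrylamide supports the structure before the harsher steps begin.

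Lysozyme deserves a closer look because it can clump streptococci, break their chains and lyse them. Here the cells are already fixed and embedded, so they have little freedom to rearrange. It could also open the two isolates unequally, making the more resistant one seem scarce. However, that would appear as DAPI-stained cells lacking universal-probe signal, particularly in the single-species discs. Those same controls would expose ribosome-poor cells in acidic colony centers, while a probe mismatch in a clinical isolate would give universal signal without specific signal.

The disc is chemically active too. Hydroxyapatite binds nucleic acids, and its saliva coating may fluoresce, so background could mimic a basal layer of cells. The nonsense probe checks for that. Acid will dissolve some mineral, but I would expect little surface recession in 24 hours relative to biofilm height. DAPI also stains extracellular DNA, yet each isolate is measured from its own probe. Sequential imaging of well-separated dyes limits bleed-through, and the depth check addresses poor penetration through gel and matrix.

Finally, glucan-bound clumps and chains can depress plate counts. That would matter if colonies were the main measure, but here they only support the images. Each isolate also starts at half its single-culture dose in the mixture, which is a normal consequence of holding total inoculum constant.

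I am fairly confident that the remaining risk of a misleading architectural difference is low, because the plausible artifacts are either limited or detectable. I would go ahead as planned.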